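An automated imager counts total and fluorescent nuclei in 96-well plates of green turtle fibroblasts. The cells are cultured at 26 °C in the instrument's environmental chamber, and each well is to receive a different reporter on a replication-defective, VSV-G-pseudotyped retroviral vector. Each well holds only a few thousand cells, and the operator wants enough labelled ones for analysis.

A well of N cells yields about N × p × s usable cells, where p is the fraction transduced and s the fraction surviving. Staying at 26 °C protects s but depresses p, because the vector favours mammalian temperatures. Brief warming can raise p substantially while barely lowering s, so the product grows. Therefore, at biosafety level 2, run the chamber at 37 °C for the 12–20 hours of infection, then refresh the medium and restore 26 °C. Evidence across species is sparse, so first compare viable labelled counts at 26, 30 and 37 °C.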